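When can a correct total give the wrong impression? Bacteria in a culture well form a ring at the air surface and a film on the floor. The standard assay dissolves the stain from both together. If the ring is thick, a substantial increase on the floor barely moves the reading.

Similarly, a visual neuron tested with flickering bars reports the sum of many overlapping inputs. Differences in the areas that they cover are lost, although in simulations these can explain the neuron's preferred direction of motion. In each case, addition erases a distinction that matters.

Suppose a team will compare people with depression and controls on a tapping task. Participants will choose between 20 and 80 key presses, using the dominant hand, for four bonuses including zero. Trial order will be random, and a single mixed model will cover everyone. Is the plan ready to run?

The plan merges individuals before inspecting them, and members that stay constant shrink the visible response of those that change. Each group corresponds to the well or neuron, and invariable hard tappers to the ring.

For illustration, let them make up 30% of patients and 10% of controls. If everyone else chooses hard 20% of the time at zero bonus, the means become 44% and 28%. If at the top bonus the remaining patients reach 70% and controls 80%, the means become 79% and 82%. Patients look industrious, and a ten-point deficit dwindles to three.

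The plan needs an amendment. A roughly threefold imbalance can occur in grip tasks, but evidence across laboratories is mixed and tapping must be checked directly. Normally distributed random effects may fit this subgroup badly. Prespecify individual plots, counts of always-hard responders by group, and identical models with and without them. Because these people are identified by the outcome itself, whereas a ring is identified by location, exclusion mechanically shifts the means. Publish the counts and both sets of contrasts.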